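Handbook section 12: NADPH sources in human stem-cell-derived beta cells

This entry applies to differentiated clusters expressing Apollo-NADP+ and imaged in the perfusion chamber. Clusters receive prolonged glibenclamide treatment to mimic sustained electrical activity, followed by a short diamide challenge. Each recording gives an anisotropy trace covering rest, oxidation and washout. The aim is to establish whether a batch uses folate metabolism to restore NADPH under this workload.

A trace can return to baseline either because NADP+ was fully reduced or because little extra was made. Prolonged methotrexate may curb its synthesis by NAD kinase, concealing a folate contribution.

1. Pilot doses and intervals, because the schedule below is borrowed from zebrafish.
2. Apply glibenclamide for eight hours, allowing the adaptation to develop.
3. Introduce methotrexate only for the last sixty minutes. This is the critical step, since it blocks folate cycling after the pool has apparently expanded.
4. Run vehicle, unstressed and full-length methotrexate groups. The last shows whether continuous exposure hides the effect.
5. Image five minutes of rest, five of diamide and ten of washout, checking for comparable drops to catch uneven delivery.
6. Calculate r(20 min) − r(5 min), where r is anisotropy. A value below the stressed vehicle group's supports folate involvement.
7. Report half-time separately, using each cluster's own recovery, because incomplete recovery can proceed at normal speed.
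8. Confirm with LY345899 and measure NADP pools before stating a mechanism, as the evidence is pharmacological.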